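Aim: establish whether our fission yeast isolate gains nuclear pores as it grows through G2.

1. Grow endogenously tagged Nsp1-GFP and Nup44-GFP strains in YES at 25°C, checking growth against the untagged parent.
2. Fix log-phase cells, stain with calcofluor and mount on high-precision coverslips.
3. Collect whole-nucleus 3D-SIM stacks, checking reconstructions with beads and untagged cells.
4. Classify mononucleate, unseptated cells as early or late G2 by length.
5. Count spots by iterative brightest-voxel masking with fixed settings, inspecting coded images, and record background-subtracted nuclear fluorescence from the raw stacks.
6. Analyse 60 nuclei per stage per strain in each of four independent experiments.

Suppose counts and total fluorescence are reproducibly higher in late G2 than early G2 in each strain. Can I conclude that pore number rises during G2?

Counting by brightest-voxel masking works cleanly when spots are well separated, and pores on a small yeast nucleus are not always so obliging. With SIM resolving roughly 120 nm laterally and 300 nm axially, close neighbours will merge. A growing nucleus could therefore yield more spots simply because the same pores have spread apart. However, spreading would leave total fluorescence unchanged, and you see that rise too, in raw stacks that are independent of reconstruction and masking.

The converse worry is that each pore gains more tagged protein, or that an unassembled pool grows with the nucleus. A diffuse pool would not readily produce extra discrete spots at the envelope. Brighter pores could cross a fixed threshold more often, but these nucleoporins are built into pores in fairly defined numbers, and inspecting the images should reveal gross splitting or missed spots. Nsp1 and Nup44 belong to the same subcomplex, so they are not wholly independent witnesses, although their agreement makes a quirk of one tag unlikely.

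Staging by length depends on cells elongating through a long G2, which suits fission yeast in rich medium. Replication occurs around septation, so unseptated, mononucleate cells in log phase are overwhelmingly in G2. A few of the longest may have entered mitosis, but the envelope stays intact, and such a small minority is unlikely to drive the difference.

Fixation, bleaching and slow GFP maturation can all reduce the signal. Both stages come from the same cultures and receive the same handling, though, and any extra bleaching from deeper stacks would work against the increase. Maturation could delay when new pores become visible, but the lag is short relative to G2 at 25°C.

I would go ahead as planned and, given those results, conclude that pore number rises during G2. I am fairly confident that the risk of a false increase is low, although the spot counts probably underestimate the absolute number of pores.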